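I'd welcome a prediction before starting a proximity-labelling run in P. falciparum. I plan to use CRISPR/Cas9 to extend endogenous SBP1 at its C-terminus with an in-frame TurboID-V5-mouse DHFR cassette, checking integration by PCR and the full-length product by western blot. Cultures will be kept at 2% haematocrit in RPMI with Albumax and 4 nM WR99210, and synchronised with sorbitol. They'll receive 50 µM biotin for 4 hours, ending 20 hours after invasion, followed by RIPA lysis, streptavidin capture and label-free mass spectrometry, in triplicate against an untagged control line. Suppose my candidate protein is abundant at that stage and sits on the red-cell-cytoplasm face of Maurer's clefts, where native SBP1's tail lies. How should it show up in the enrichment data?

Your candidate will probably show little or no enrichment. TurboID alone would likely be exported, but your fusion includes mouse DHFR, which WR99210 locks into its folded state. SBP1 must unfold to cross the vacuolar membrane through PTEX, so continuous drug will trap the fusion at the parasite periphery, away from the clefts. Labelling will favour proteins there, with your candidate caught at most in transit. PCR and the western would still look correct.

Express DHFR separately, or put a 2A skip peptide before it, and confirm cleft localisation by V5 immunofluorescence. Your candidate should then be clearly enriched over the untagged control.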